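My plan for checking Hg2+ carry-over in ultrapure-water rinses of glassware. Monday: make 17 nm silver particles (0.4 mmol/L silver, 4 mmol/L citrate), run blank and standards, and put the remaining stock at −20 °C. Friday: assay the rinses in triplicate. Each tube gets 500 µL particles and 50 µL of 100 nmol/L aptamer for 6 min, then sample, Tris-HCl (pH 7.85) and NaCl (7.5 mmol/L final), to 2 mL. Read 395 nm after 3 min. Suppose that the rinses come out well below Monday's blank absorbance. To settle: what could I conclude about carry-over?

The obvious reading is that the glassware carries mercury over. The aptamer protects the particles against salt until Hg2+ binds its thymines and folds it away from the surface. The particles then aggregate and the 395 nm peak falls, so rinses well below the blank would seem to contain Hg2+.

That only follows if Friday's particles would give the same blank as Monday's. A few days in the dark at 4 °C would usually cause little drift, but I am planning to freeze them. Citrate-coated silver is held apart by charge alone. As ice grows, the particles and sodium citrate are crowded into small pockets of liquid, where the high ionic strength screens that charge and the particles stick together. There is no cryoprotectant or polymer coating to prevent this, and adding aptamer after thawing will not separate them. One freeze is likely to remove much of the 395 nm peak.

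This is the same change that mercury produces, and it would affect every rinse while leaving Monday's blank and standards untouched. Even perfectly clean water would look contaminated. The triplicates could agree closely because they all come from the same damaged stock.

I can check by running an ultrapure-water blank with the thawed particles. I would expect it to be low too, and the stock may look grey or show sediment and a broad tail at longer wavelengths. Subtracting that blank would not rescue the assay, because aggregated particles will also have lost much of their response to mercury. I'll keep the stock at 4 °C in the dark, or make it fresh, and run the blank and standards alongside the rinses on Friday.

With the plan as written, I could conclude nothing about carry-over. Freezing alone is enough to explain the low readings, and the rinses would need assaying again with unfrozen particles.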